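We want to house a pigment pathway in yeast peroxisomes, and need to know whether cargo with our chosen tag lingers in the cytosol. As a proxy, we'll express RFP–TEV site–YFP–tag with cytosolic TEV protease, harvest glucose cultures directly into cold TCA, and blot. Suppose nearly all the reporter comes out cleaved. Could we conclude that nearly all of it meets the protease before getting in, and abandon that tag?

Most people would ask about digestion in the lysate, but harvesting into TCA takes care of that. I would question the step from "this molecule was modified" to "it was modified in the place where we expressed the enzyme". Enzymes bind their substrates, and a route that delivers proteins still folded and paired can deliver the enzyme too. The modification then no longer tells you where it was acquired.

Peroxisomal import is such a route, and your protease probably uses it by clinging to the reporter. Some of the cleaved band could therefore be cargo that was imported whole and cut later in the living cell. You would overestimate cytosolic exposure and might abandon a good tag. The blot would establish only that the protease works.

To separate the two histories, photograph the living cells on a confocal. RFP freed in the cytosol has no tag to take it in, and RFP freed in a peroxisome remains there. Mark the organelles with YFP, correct for background, and measure how many times brighter their RFP is than the cytosol's.

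Put that number, B, into f = Bv/(Bv + 1 − v), taking the organelles' share of cell volume, v, as roughly 0.0085. At B = 30, about a fifth entered before being cut, however faint the intact band. Since f also depends on protease level, judge your tag against an alternative at matched expression before giving it up.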